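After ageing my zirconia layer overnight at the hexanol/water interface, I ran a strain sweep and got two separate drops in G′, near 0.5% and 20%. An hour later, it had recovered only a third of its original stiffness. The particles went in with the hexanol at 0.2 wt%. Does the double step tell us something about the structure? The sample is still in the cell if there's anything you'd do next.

Yes, tentatively. Two drops usually suggest a network of clusters, with links between them breaking near 0.5% and the clusters themselves breaking or rearranging near 20%. Poor recovery fits that, but a settled, flocculated deposit can do the same as an adsorbed film. That is a real possibility here, because zirconia is dense and hexanol takes up about 7 wt% water, which may weaken the repulsion between particles and flocculate them.

While it's in the cell, look from the side with a lamp for haze or a thick layer, and check that the probe is still at the interface. Haze with an overnight G′ that never leveled off suggests sediment. Follow recovery for a few more hours at about 0.05% strain and 1 rad/s, if torque allows, then repeat the sweep. If both steps return, the structure can rebuild, whereas losing one suggests it depended on how the layer formed. Shoulders or peaks in G″ at both strains would support two yielding processes.

Last, gently exchange the upper phase for particle-free, water-saturated hexanol without disturbing the interface, and remeasure. A large loss of stiffness points to loose material above the film.

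Before the next run, stand the zirconia overnight in dry, partly wet and saturated hexanol, matching the cell's material and depth. If water promotes settling, presaturating could make it worse, so start dry and sweep before a deposit forms. Check adsorption by pendant drop against a particle-free blank, and try a tenth of the loading too. If the tension falls and both steps persist without settling, I'd be much happier attributing them to the film.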